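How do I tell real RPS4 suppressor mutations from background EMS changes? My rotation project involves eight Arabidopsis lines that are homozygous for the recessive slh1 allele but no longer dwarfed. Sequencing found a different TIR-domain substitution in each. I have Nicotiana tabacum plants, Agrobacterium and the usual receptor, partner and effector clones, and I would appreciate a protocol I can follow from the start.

Most people would coexpress each full-length mutant with its activating partner and discard any that still kill the leaf. That can throw away damaged alleles, because the overexpressed pair can trigger death despite a TIR signaling defect. Additional triggers do not reliably expose the problem, but the isolated domain can.

1. Make two constructs for each substitution: tagged full-length RPS4, and residues 1–250 with GFP at the C terminus.

2. Infiltrate each fragment into tobacco with no partner or effector. This is the step that catches hidden defects. Put the wild-type fragment and GFP alone on the same leaf, and score after about three days. Repeat on independent plants.

3. Test each full-length mutant with RRS1-SLH1 in one patch and with RRS1 plus AvrRps4 in another, using wild-type RPS4 for comparison. Never add wild-type RRS1 to the first mixture, since it suppresses autoactivity.

4. Sample both formats before collapse and immunoblot them. If a protein is scarce, you cannot attribute its failure specifically to signaling.

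5. Score a substitution as impaired when either format reproducibly gives less death despite normal accumulation. Failure in both is the firmest result. Failure of the fragment alone is a TIR signaling defect missed by the full-length assay. Reserve "candidate passenger" for variants that work in both.

6. Cross lines with conflicting results, and candidate passengers, to an rrs1 knockout and to an rrs1 rps4 double knockout. The first cross supplies working RPS4, while the second does not. Stunted, defense-expressing progeny from the first and healthy progeny from the second show that the RPS4 mutation causes suppression.

Allow for the full-length assay missing perhaps a third of damaging alleles, although the evidence for that figure is thin. It is also uncertain whether the fragment sometimes flags harmless changes, so add a known neutral substitution if you can get one.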